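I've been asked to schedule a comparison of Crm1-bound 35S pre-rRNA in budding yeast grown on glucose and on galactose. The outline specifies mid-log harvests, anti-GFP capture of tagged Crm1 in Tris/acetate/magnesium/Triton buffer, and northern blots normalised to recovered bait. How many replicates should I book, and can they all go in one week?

Every replicate will report only what stays attached through the workup. If processing removes something, repetition just repeats the removal. Cone counts in fish retinas run low after in situ hybridization, probably because cells are torn away, and counting more fields can't restore them.

My equivalent of those cones is the bound 35S. I could end up comparing background with background and announcing that carbon source makes no difference. Normalising to bait wouldn't help.

Though fine for assembly factors, the specified buffer can leave Crm1 without any detectable pre-rRNA enrichment, and no one knows why. I'll bind and wash in 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, with protease and RNase inhibitors and no extra Ran. The first week goes to a pilot. Once 35S, 27S and 20S exceed an untagged control, I'll set the replicate number from the variation in that buffer.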